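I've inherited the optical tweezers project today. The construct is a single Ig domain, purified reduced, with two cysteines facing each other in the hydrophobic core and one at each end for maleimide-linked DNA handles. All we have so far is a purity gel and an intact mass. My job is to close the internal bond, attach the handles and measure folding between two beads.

My instinct is peroxide, but that pair is buried and could stay largely reduced for days. I need a catalyst, so I'll use 1 mM CuCl₂ alongside 0.3% peroxide overnight, without chelator or reductant, moving from 4 °C to room temperature if necessary.

The ends will oxidize too, and maleimides require thiols. Treating with 20 mM TCEP on ice for 30–60 minutes should free them and preserve the core bond. I'll gel-filter before coupling.

I'm extrapolating from a few titin constructs, so I'll look for shorter rips than untreated protein gives.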